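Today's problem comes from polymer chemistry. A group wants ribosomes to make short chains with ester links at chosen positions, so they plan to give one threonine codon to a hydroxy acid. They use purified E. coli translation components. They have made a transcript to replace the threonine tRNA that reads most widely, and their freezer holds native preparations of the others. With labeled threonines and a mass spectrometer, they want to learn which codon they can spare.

I would leave those native preparations in the freezer. Decoding is a competition, and correct pairing is only one advantage in it. A native tRNA has modifications that probably help it work with EF-Tu and the ribosome. Put it beside a bare transcript, and it may hold its own codon while also stealing the transcript's. Removing the widest reader can simply hand its codon to another native.

Could a stricter ribosome settle this? It can only do part of the job. Hyperaccurate S12 ribosomes turn away an anticodon G facing A in the third position, but they let C facing A through. Transcripts on ordinary ribosomes can misread too. So you make both changes: every competing isoacceptor is a transcript, and the ribosomes are hyperaccurate.

Now you measure. First, load each tRNA separately with a different threonine isotopologue. Second, pool them, derivatize a sample, digest it with nuclease P1, and confirm by mass spectrometry that the charged species are equally abundant. Third, translate one reporter per codon, with about five micromolar of each tRNA, for thirty minutes at thirty-seven degrees. Leave out free threonine and its synthetase, or recharging will erase your labels. Fourth, subtract natural isotope overlap wherever peptides fall within four daltons, and divide each corrected intensity by the total. That is each tRNA's share. Fifth, give each codon to its dominant reader, looking especially hard at the one ending in A, and verify the mass from a template that combines them.

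Then bring in the hydroxy acid and check fidelity again. Begin at ten to fifteen micromolar per tRNA, and push a losing one toward thirty. With unnatural monomers, you may get only about a quarter of normal yield.

Remember that this approach rests on leucine and valine in vitro. Threonine may not divide cleanly, and your reporters are how you find out.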